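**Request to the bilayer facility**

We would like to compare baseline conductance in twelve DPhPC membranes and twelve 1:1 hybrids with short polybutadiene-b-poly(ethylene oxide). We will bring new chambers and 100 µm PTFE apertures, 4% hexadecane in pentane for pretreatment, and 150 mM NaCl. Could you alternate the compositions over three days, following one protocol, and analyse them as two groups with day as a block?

**Reply**

Putting different materials through one protocol can penalise the one it fits badly. Mutant bacteria, for instance, may look unprotected by indole simply because the dose was chosen for their parent strain. For that sort of distortion, though, the common condition has to be wrong for one group.

With these membranes, the known offender is silicone oil in the aperture pretreatment. The hybrid reportedly leaks with hexadecane/silicone oil, while pure DPhPC tolerates it, so the polymer would take the blame for the oil.

Your pretreatment leaves only hexadecane, which seals both, and new equipment carries no old residue. We will book the three days, run four membranes of each kind daily after the usual five to ten minutes' equilibration, and compare them as you propose.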